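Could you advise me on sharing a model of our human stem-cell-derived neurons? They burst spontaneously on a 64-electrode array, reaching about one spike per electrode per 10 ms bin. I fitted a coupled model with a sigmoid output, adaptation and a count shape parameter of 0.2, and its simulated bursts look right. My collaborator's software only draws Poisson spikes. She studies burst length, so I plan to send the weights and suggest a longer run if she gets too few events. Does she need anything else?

She needs your count distribution too, because burst length is just what I would expect to change. At your burst rate, a negative binomial with shape 0.2 leaves 70% of bins empty, against 37% for Poisson. Once the sigmoid saturates, big counts add little drive, but a string of empty bins can bring the network down. That noise seems to stop bursts even in models with adaptation. With your weights alone, she will probably get plenty of events that run too long.

First, have her multiply each predicted count λ by g, drawn from Gamma(shape 0.2, scale 5) independently for every electrode and bin. Sampling Poisson(gλ) then matches your distribution exactly.

Second, discourage a Poisson refit. That is the change likely to make bursts scarce, as the new couplings appear unable to hold up the active state.

Third, run both samplers freely with your weights, and compare durations, sizes, intervals and activation order against your recording. The support for this is one cortical preparation, so report how much your own model changes.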